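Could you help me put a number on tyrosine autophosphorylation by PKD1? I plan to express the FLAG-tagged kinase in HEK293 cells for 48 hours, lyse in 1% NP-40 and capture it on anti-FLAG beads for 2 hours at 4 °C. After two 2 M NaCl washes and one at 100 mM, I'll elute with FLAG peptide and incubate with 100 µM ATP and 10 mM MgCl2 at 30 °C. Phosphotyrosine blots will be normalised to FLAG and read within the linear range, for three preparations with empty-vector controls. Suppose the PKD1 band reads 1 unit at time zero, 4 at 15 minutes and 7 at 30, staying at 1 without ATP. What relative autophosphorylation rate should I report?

The signal gains 3 units in each 15-minute interval, so I see no lag or plateau, and the flat no-ATP sample tells me the increase needs nucleotide. The starting unit is pre-existing phosphorylation or background, which doesn't affect the slope.

My main question is whose activity this is. PKD1 is classed as a serine/threonine kinase, and a little host tyrosine kinase riding along could phosphorylate it. The empty-vector control wouldn't reveal that, since it contains no PKD1 to act as bait or substrate. To account for the slope, though, the contaminant would have to stay bound through detergent lysis and two 2 M salt washes, then come off with FLAG peptide. High salt strips most loosely associated proteins, and peptide elution leaves most bead-bound contaminants behind. A tight hydrophobic partner could survive, but nothing here points to one. Meanwhile, serine/threonine kinases can phosphorylate their own tyrosines, helped by the very high local substrate concentration. I therefore think intrinsic activity is likelier, and a kinase-dead preparation that stays flat would support that attribution directly.

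I would report (7 − 1)/30 = 0.2 FLAG-normalised phosphotyrosine units per minute, equivalent to 20% of the starting signal per minute, or a sevenfold level at 30 minutes. State that this is at 30 °C with 100 µM ATP and 10 mM MgCl2, and give the spread of slopes across your three preparations. It is a relative rate, so it doesn't give phosphates per molecule or a turnover number.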